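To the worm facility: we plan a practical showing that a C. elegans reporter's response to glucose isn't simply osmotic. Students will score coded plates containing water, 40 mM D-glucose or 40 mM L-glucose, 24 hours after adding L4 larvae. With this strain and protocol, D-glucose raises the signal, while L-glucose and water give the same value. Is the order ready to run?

The thing to examine is your reliance on one supposedly inactive substitute. When such a control moves the readout as the treatment does, it conceals part of the effect. In DNA damage assays on airway cultures, for instance, repair inhibitors raise damage in the controls and leave less room to see a chemical's action.

L-glucose can cause similar trouble, since it lowers a neuronal insulin reporter that equimolar sorbitol leaves alone. But to conceal anything it has to shift the signal, and yours stays at the water value. It supplies the same osmotic load as D-glucose without producing the response, which argues against osmolarity.

Your three conditions can go ahead. We will spread 400 µL of 1 M stock, or water, on each 10 mL plate and dry the plates for a day before seeding.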